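When you differentiate human pluripotent stem cells toward beta cells, a good PDX1+/NKX6.1+ count can hide an intestinal program. In at least one protocol without BMP inhibition, the NKX6.1+ progenitors express CDX2 and give very few C-peptide+ cells under an endocrine induction that works well on other progenitors. Approve them on double-positivity alone and you can lose the whole differentiation. Scarce premature endocrine cells are no reassurance, since a productive protocol can make more of them than a failing one.

Lack of BMP inhibition contributes to the CDX2 expression. The intestinal program is a possible cause of the poor yield, but these progenitors may instead need different induction cues.

Whatever your protocol, co-stain PDX1, NKX6.1 and CDX2 at the end of stage 4, the progenitor stage, with definitive endoderm as a negative control. Divide triple-positive cells by all PDX1+/NKX6.1+ cells. Total CDX2 misleads, because productive cultures can contain CDX2+ cells that are mostly NKX6.1-negative. No cutoff is established, so also score NEUROD1 and NKX2.2 in a sister well after three days of your own induction.

If induction is poor, co-expression is high and your protocol lacks a BMP inhibitor, add 50 ng/mL Noggin throughout stages 2–4, from the end of definitive endoderm to progenitors. In the protocol where this problem is known, that preserves PDX1/NKX6.1, lowers CDX2 and raises both endocrine progenitor and C-peptide+/NKX6.1+ yields, though you should not count on a full rescue. Run your original protocol alongside, because Noggin's effects vary across lines and protocols, and in some combinations stage 2 Noggin reduces progenitor formation.

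Low CDX2 does not guarantee success. Giving 100 nM LDN193189 during stage 2 alone also preserves PDX1/NKX6.1 and lowers CDX2 in that protocol, yet it does not improve endocrine output. If induction is poor despite low co-expression, look elsewhere, starting with the induction recipe.

The usual double stain is enough when you only want to know whether a line turns on PDX1 and NKX6.1. Likewise, keep any protocol that already gives the yield you need, whatever CDX2 shows.

Before committing to a new or modified progenitor protocol, measure CDX2 within the NKX6.1+ cells, carry a sister well through endocrine induction, and decide on C-peptide+/NKX6.1+ yield.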